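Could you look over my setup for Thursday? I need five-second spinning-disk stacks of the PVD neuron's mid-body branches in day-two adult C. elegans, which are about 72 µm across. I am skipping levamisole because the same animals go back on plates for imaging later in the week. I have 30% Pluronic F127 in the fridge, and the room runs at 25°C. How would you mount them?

Add 30 µm polystyrene beads to your cold F127 and press the coverslip down until the beads stop it. This squeezes your worms to somewhat under half their thickness, gripping them against the glass, so expect only 1–2 µm of movement per stack. With gel alone, expect around 120 µm. Resist choosing gentler 40 µm beads, since the remaining 25 µm or so would scramble the branches. Worms recover well if released within ten minutes. Not every lab gets the same result, so track a cell body in several animals before Thursday.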